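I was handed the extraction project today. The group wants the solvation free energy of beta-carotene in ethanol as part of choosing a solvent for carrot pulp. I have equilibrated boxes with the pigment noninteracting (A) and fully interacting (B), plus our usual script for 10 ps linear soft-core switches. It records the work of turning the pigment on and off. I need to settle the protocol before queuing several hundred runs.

Use enveloping distribution sampling on top of the soft cores, with negative s and a moving offset. My reason is the pigment's size. Ethanol will occupy its volume in A, and a linear ramp is likely to leave it there until it has to be forced out irreversibly.

I will implement U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]. From each box I need the mean μ and standard deviation σ of U_B−U_A, defined as in the switches and not dominated by singular overlaps. Then E = (1−λ)μ_A + λμ_B, and my first choice is s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Whenever ethanol is slow to leave, the energy gap will sit above E and the coupling will rise automatically. That should make room earlier and waste less work.

My work tally must include E's movement, and my Bennett estimate from both directions needs μ_B added.

The molecular evidence covers water and one force field, so I cannot assume a gain in ethanol. I will pilot both paths and keep whichever gives the smaller (⟨W_forward⟩ + ⟨W_backward⟩)/2.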